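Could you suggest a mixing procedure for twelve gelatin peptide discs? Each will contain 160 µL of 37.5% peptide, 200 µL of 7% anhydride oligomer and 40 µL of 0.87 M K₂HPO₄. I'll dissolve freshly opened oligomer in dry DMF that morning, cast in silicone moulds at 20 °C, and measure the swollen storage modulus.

Anhydrides spoiling in storage is the usual concern, but fresh material in dry solvent takes care of that. I'd pay more attention to having a concentrated stock disperse in a mixture that is about to set. Wherever such a stock enters, it briefly far exceeds its final concentration and can push other ingredients out of solution. Given time, mixing may repair this, but a network that is already forming can preserve the patchiness.

Your concentrated stock is the phosphate, which gives a white precipitate on meeting the peptide, probably by local salting out. The oligomer starts the setting. Vortex all three together and you'll get uneven discs whose modulus undersells the recipe. Saving the phosphate until last risks the same result, since the solid would have to dissolve during cross-linking.

Fortunately, this precipitate redissolves, so let it come and go before any oligomer is present. Add your 40 µL of phosphate to the 160 µL of peptide and mix thoroughly for at least 30 s, continuing until completely clear. Keep the full dose despite the cloudiness, because it keeps the amines reactive. Then add the 200 µL of oligomer, vortex for 5 s and fill the mould promptly.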